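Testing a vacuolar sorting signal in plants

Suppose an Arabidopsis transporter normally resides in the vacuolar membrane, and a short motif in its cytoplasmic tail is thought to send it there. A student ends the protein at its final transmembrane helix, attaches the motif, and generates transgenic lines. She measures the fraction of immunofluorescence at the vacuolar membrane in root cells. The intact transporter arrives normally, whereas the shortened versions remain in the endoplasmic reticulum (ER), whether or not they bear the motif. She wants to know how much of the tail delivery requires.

Signal at the vacuole depends on both escape from the ER and subsequent sorting. Lysines and arginines just beyond a helix help fix its cytoplasmic end, in keeping with the positive-inside rule. A flush cut can remove them and strand a protein whose motif is perfectly functional. Replacing the entire tail cannot reveal this, because it restores everything at once.

The essential step is to locate the helix boundary and see whether the first basic residue beyond it was lost. If so, compare four constructs: the bare truncation, the truncation with the motif, the truncation with that native residue, and the truncation with both. Rescue only by the combination suggests that the junction concealed the motif's activity. Substitute a neutral residue in a fifth construct to separate charge from spacing. Restore any amphipathic helix or lipid anchor in separate constructs. Throughout, use a small tag at the opposite terminus, since a fluorescent protein at the cut may stabilize the truncation.

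For each cell, subtract background and divide vacuolar membrane signal by whole-cell signal. Average within each plant, then compare with full-length, untargeted and ER-resident references. A score above the ER reference supports escape, but specific targeting requires exceeding the untargeted reference.

Imaging can confuse closely apposed membranes. For a glycoprotein, also test endoglycosidase H resistance, with PNGase F as the deglycosylation control. Interpret these digests cautiously in plants, where some complex glycans resist PNGase F and some vacuolar traffic bypasses the Golgi.

Finally, repeat in plants lacking the endogenous transporter, which might assist delivery, and remeasure every reference.

Support for this control comes from partial rescue of one animal receptor, with anchoring inferred and charge not separated from spacing. Until her own constructs test it, the student should call sufficiency unresolved and name the lost residue as a possible cause. If the basic flank proves intact, she should pursue other folding or export defects.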